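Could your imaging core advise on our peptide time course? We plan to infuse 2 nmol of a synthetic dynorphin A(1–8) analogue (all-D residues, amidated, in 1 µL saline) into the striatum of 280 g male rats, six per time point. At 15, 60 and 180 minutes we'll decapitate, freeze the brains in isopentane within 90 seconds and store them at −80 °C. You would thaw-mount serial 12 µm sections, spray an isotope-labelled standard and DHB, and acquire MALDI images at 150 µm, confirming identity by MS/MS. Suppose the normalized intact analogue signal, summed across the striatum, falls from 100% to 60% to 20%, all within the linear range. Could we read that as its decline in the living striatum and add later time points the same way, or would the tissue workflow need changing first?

The main threat to this reading is loss of peptide after death. Native dynorphins are cleaved rapidly by brain peptidases, which survive freezing and can resume work when a section is thaw-mounted. A standard sprayed afterwards would not correct that loss, so an ordinary L-peptide might call for heat stabilization. This analogue, however, is entirely D-configured and amidated, making it a very poor substrate for those stereoselective enzymes. With freezing inside 90 seconds and storage at −80 °C, appreciable breakdown during processing is unlikely, and heating would risk the morphology for little gain.

Redistribution during mounting or spraying could also distort an image. Such movement is normally small relative to a rat striatum several millimetres across, however, and shifting peptide between neighbouring 150 µm pixels barely affects a regional sum. Serial sections likewise guard against mistaking local spread from the injection site for disappearance.

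The measurement itself could mislead through ion suppression, saturation or an interfering ion. The labelled standard addresses suppression, the signals are within the linear range, and MS/MS supports identity. Fragmentation would not distinguish D from L residues, but amidation puts the analogue about 1 Da below native dynorphin A(1–8), and a 2 nmol dose should dwarf any isotope overlap from the endogenous peptide, typically present in picomole amounts or less. A sprayed standard does not fully reproduce extraction from tissue, but identical handling should make that a common factor that cancels in the ratios. Infusion variability will appear as scatter among the six rats and is unlikely to create an ordered fivefold fall.

The result can therefore be read, with high confidence, as a decline in intact analogue in the living striatum relative to the 15 minute level. That decline includes diffusion out of the region and clearance into fluid or blood, so it does not specifically measure metabolism. Keep the tissue workflow unchanged and add the later time points in the same way.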